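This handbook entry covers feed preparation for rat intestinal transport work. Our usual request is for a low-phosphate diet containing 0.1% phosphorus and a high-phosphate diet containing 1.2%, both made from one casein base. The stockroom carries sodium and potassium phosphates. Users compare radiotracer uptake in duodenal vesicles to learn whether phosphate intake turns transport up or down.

A hasty result would credit phosphate for increased uptake when dihydrogen salts had also acidified the feed, which NaCl controls miss. That increase has not been reproduced with pH-matched feeds.

1. Start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, because blending gives approximately pH 7.2.
2. Adjust both diets until identical water slurries match in pH, because the base also buffers.
3. Balance sodium and potassium, because the blend adds both.
4. Check any rise against low, acidic and matched diets together, because labs disagree and acidity's role remains unproven.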